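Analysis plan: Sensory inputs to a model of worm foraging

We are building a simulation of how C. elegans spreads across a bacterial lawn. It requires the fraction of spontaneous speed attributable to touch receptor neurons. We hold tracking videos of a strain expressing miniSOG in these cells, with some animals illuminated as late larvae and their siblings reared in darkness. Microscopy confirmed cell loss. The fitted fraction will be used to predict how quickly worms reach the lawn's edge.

We will not fit this parameter until the dark animals have been compared with worms lacking the transgene. Unilluminated miniSOG can itself impair crawling, which would push a sibling-based estimate toward zero and bias every prediction. Neither more videos nor proof of cell death would correct that. The defect is inconsistent across laboratories and its usual size is unknown, so we will measure it directly.

1. New sessions will include carriers and background-matched noncarriers, each illuminated and dark, plus a mec-4 loss-of-function mutant as a positive control for slowing.

2. We will use hermaphrodites on food, since the lethargy fades off food and mutant males remain active. Plates will rest for 30 minutes before a 15-minute recording, at steady temperature and away from vibration and stray light.

3. We will estimate three speed contrasts with confidence intervals, modeling plate and day. The transgene effect, examined first, is T = dark carriers − dark noncarriers. The light effect is L = illuminated noncarriers − dark noncarriers. The added ablation effect is A = illuminated carriers − dark carriers − L. Touch scores will not replace T, because responsive animals can still crawl poorly.

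4. If T and L are tightly bounded near zero and the mutant is slow, the existing videos are usable. The fraction will be −A divided by dark carrier speed, and a value near zero will be accepted.

5. If dark carriers are slow, we will leave the parameter unresolved and repeat with independent or lower-expression lines. We will not add T to A, because T might reflect the insertion or background.

6. We will cross-check by reversibly silencing the cells with ACR1 and retinal, comparing 520 nm green light with 630 nm red light. This experiment will include no-retinal and no-expression controls and its own baseline check.

Simulations will then span the confidence interval of the validated estimate.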